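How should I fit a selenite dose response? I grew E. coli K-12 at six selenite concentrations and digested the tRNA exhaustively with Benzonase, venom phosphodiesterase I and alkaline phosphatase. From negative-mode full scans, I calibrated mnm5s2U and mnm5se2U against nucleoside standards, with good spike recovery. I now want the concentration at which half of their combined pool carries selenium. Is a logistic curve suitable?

Search for m/z 456.1 and 504.0 (±0.2) at all retention times before fitting. Exhaustive digestion can release both modifications partly as unidentified products 154 Da heavier, even when dinucleotides nearly vanish. Spikes miss this loss, and unequal losses would shift your midpoint.

The evidence is limited, so verify candidates through isotopes, base fragments and an enzyme-only blank. For each modification, add area/response factor for the nucleoside, heavier product and dinucleotide (608.106 or 656.051), then fit Se/(S + Se). If you must assume equal responses, call the midpoint semiquantitative.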